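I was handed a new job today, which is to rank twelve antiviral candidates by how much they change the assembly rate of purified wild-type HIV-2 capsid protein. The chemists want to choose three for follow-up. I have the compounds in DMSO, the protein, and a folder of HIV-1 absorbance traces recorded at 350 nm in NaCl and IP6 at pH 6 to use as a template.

My ranking means nothing unless the untreated protein assembles. If I copy the template, every well will probably stay flat, and going up to 3 M NaCl won't rescue it, even with IP6. The anion is what I have to change, since 1 M glutamate gets HIV-2 protein going within minutes.

I'll establish the control in 1 M potassium glutamate, 1 mM IP6 and 50 mM potassium HEPES at 37 °C, adding protein last to 200 µM. I'll set pH 7.0 because I want cones and tubes. At pH 6, I would mostly be ranking effects on spheres.

Experience elsewhere is inconsistent, so my first plate will put chloride beside glutamate. If that confirms the choice, I'll drop to about 0.7 M glutamate to make fast rates distinguishable. Then I'll read replicate wells for at least an hour, subtract protein-free compound blanks, and compare slopes with matched DMSO controls.

Aggregation could fool me, so the three finalists and the control get pellet gels and electron microscopy before I report.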